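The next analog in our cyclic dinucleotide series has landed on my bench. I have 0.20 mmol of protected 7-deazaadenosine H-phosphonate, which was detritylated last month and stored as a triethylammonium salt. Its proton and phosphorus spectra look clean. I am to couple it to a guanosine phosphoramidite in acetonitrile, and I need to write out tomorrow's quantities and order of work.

My first instinct is to cross out the acid and pyridine steps, since there is no trityl left. But they may also be what gets this material into acetonitrile. If the stored salt stays solid, I could waste amidite trying more pyridinium trifluoroacetate and then ethylthiotetrazole without touching the cause. I will keep those steps, once I have checked my protecting groups for acid tolerance.

First I will dissolve the salt in 2.4 mL of dichloromethane. Then come 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane, roughly 9 equivalents of acid. After 10 minutes of stirring, I will add 0.29 mL of pyridine, roughly 18 equivalents, strip the solvent, and co-evaporate with three portions of anhydrous acetonitrile.

The residue stays crude. Washing or chromatography could return me to the triethylammonium salt or take away the pyridinium dichloroacetate that probably drives the coupling. I might call this material the free acid, but with pyridine present I cannot be sure what it is.

Next is the decision that matters most. The residue should dissolve in 0.5 mL of anhydrous acetonitrile, at about 0.4 M, and I will hold back the amidite until it does. I can then add 0.26 mmol of amidite in 1.5 mL of dry acetonitrile and stir for 10 minutes at room temperature, with no separate activator.

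Before oxidizing, I want to see phosphorus signals near 140 ppm for the new triester and near 0–6 ppm for the surviving H-phosphonate. A stalled mixture containing solid would send me back to solubility. Otherwise, I will add 0.60 mmol of tert-butyl hydroperoxide, wait 30 minutes, and move on to the standard quench, detritylation and ring closure.

The basis for this choice is thin and qualitative. If a little untreated salt dissolves freely at 0.1 M, I can try both routes on a small scale before shortening future preparations.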